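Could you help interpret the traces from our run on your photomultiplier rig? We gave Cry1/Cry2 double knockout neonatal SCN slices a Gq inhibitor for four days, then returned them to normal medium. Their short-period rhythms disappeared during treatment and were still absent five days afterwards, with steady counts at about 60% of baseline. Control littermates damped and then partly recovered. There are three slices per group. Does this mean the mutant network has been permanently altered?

No, these traces show only that the rhythm did not recover within five days. My best guess is that inhibition is continuing. If you used YM-254890 or FR900359, both can outlast a medium change, and FR900359 is particularly hard to wash out. The incomplete recovery of your controls fits this. Cry-deficient rhythms depend heavily on intercellular signalling, so residual inhibition that merely damps a normal slice could flatten a mutant.

The next possibility is that the drug has gone but the network has lost synchrony and needs a stimulus to restart. A photomultiplier sums the whole slice, so it cannot distinguish silent cells from cells cycling out of phase. Age also matters, because neonatal Cry double knockout rhythms weaken with development and may fade in culture without any drug. Counts at 60% indicate living tissue, although they don't exclude some cell loss.

If you still have the slices, wash them three times for 10 minutes in warm medium, move them to new dishes, change the medium again the next day, and record for another seven to ten days. Recovery would rule out permanent loss. To test for carryover, put the old washout medium on an untreated rhythmic slice. Damping would implicate residual drug, though a negative result would not exclude drug bound in the tissue.

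If they stay flat, try a one-hour pulse of 10 µM forskolin, or co-culture with a non-luminescent neonatal wild-type SCN. Rescue would show that the tissue can still oscillate. Camera imaging would tell you most directly whether individual cells are cycling.

For the repeat, include age-matched mutants given vehicle and identical washes, which is the key control for natural fading. Aim for about six slices per group across litters, and add a lower dose or a two-day exposure. For now, I would report that "rhythms were not detected during five days after drug removal (n = 3)."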